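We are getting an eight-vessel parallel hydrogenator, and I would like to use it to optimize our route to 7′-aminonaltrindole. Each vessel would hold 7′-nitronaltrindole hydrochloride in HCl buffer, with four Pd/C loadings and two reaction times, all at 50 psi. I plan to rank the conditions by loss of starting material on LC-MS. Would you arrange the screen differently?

Yes, I would change the medium. Reducing this substrate over Pd/C in HCl buffer gives some monochlorinated amine, so expect that risk in all eight vessels. Your ranking would count the byproduct as success.

If you simply need the amine, skip the screen. Raney nickel and hydrazine deliver it cleanly, sooner and at lower cost. Dissolve 690 mg of free base in 30 mL of ethanol, add 2 teaspoons of wet nickel in portions, and drip in 561 μL of hydrazine (7.7 equivalents). Stir for an hour at room temperature in a vented flask under nitrogen. Use a hood for the toxic hydrazine, and never let the pyrophoric catalyst dry.

If you need a palladium process, screen in acetic acid, starting from the free base so that your salt does not bring chloride back. Acetic acid gives a good yield and ought to stop chlorination, but verify that in each crude by looking for a separate positive-ion peak at m/z 464/466, in a 3:1 ratio. Then rank by yield of the desired amine.

Unless those reagents are unsuitable for your lab, go with nickel and hydrazine.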